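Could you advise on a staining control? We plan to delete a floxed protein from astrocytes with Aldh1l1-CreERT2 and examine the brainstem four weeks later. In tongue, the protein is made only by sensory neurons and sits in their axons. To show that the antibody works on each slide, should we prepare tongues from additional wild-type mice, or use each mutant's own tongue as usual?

Relying on a driver to leave a distant tissue alone gives me pause, since markers often extend to cells outside their original description. Aldh1l1 is present in tongue Schwann cells, and this line can reduce a floxed protein in tongue nerves, spoiling them as a control.

For that to happen, though, the glia must be supplying some of the signal. Yours comes entirely from axons, and removing a gene from Schwann cells that don't express it takes nothing away.

Use each mutant's own tongue. Mount it beside the brainstem, stain them together, and read the axonal signal as evidence that the antibody worked. You don't need the extra mice.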